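When you use an inhibitor to test whether a bacterial cell wall polymer causes a phenotype under host-like conditions, a drug that targets the right pathway can still leave the polymer elevated. This happens with wall teichoic acid (WTA) in Staphylococcus aureus USA300 held in human serum for 16 hours at 37 °C. The cells do not multiply, yet they carry about twice the WTA of exponential broth cells. With the export inhibitor targocil at 128 µg/ml, D-alanylated WTA stays above the broth level, whereas tarocin A1 and tunicamycin, which inhibit the first enzyme, TarO, each prevent the rise. If you assumed that targocil had blocked the rise, you could dismiss the extra WTA as a cause without having properly tested it.

Why targocil leaves WTA elevated is unknown, and it may still inhibit partly. The drugs differ in chemistry and may differ in potency, so the difference need not reflect the pathway step. Too little active targocil reaching its target is also possible.

To block the rise in this system, use tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml throughout the serum incubation, ideally each in a separate culture. Expect complete prevention of the rise, with the broth level of WTA remaining. This tests only the extra WTA, and what remains can still matter to the phenotype.

Whichever inhibitor you choose, measure the polymer itself. Extract WTA from equal cell numbers of the starting broth culture, serum alone, serum with your inhibitor, and serum with tarocin A1. Run the extracts on a 20% native polyacrylamide gel, stain with 1 mg/ml alcian blue, and assay D-alanine enzymatically in the same extracts.

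If serum alone gives no rise, there is nothing to block. Otherwise, calculate the fraction of the rise remaining as (inhibitor − broth)/(serum − broth). A value near zero means the block works, provided viable counts have not fallen. High WTA with your drug but not with tarocin A1 means yours is insufficient at that dose. High WTA with both means neither is validated in your system.

Don't assume that targocil's shortfall carries over to broth cultures, other doses or other export inhibitors, and check any of these drugs first in other strains, media or incubation times. Choosing by pathway remains a sound way to pick candidates.

Treat an unchanged phenotype as evidence against a role for the WTA rise only when WTA has stayed at its starting level under your assay conditions. If it has not, switch to an inhibitor that passes this check before drawing a conclusion.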